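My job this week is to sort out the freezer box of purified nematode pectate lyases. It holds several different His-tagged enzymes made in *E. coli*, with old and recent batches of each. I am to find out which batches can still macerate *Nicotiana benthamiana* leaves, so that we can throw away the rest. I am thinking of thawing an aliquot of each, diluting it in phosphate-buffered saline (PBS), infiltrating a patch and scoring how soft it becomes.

If a patch stays firm, I will want to blame storage, and PBS would not let me do that. At least one enzyme of this kind macerates these leaves within five hours at pH 3.8 but only yellows them faintly over a week in PBS. I could throw away perfectly good protein.

So I need each enzyme's pH optimum first. Where our records lack it, I will run the newest batch on polygalacturonic acid with calcium, in buffers from pH 3.8 to 10, and find where absorbance at 235 nm rises most above enzyme-free blanks.

Then I will dialyze a sample of every batch into a phosphate-free buffer near that enzyme's optimum. Old and recent batches of the same enzyme get identical buffer and the same concentration, say 0.4 mg/mL. Each leaf also gets that buffer alone, since it might injure tissue by itself. I will look at five hours, two days and seven days.

I will discard an old batch only if it fails under conditions in which its recent counterpart clearly macerates.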